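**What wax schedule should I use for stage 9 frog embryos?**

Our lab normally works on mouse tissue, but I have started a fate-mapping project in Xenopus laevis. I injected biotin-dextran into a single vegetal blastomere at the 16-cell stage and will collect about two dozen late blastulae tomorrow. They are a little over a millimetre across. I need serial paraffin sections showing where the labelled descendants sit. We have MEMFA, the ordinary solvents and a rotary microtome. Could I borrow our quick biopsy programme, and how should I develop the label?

**Best answer**

Change one thing above all: give them **12–16 hours in xylene**.

Biopsy programmes clear for perhaps half an hour because small pieces usually clear quickly and prolonged xylene can make them brittle. Diameter is a poor guide for a blastula, though. Yolky early embryos are reported to cut better after a whole night. The likely reason, which remains untested, is that dense yolk releases alcohol slowly, and wax cannot enter properly where alcohol remains. Your vegetal clone sits in the region most likely to drop out.

Make the blocks as follows.

1. Fix for an hour or more in MEMFA.
2. Hold in 70% ethanol for 24 hours.
3. Give one hour in absolute ethanol, followed by one in absolute isopropanol.
4. Move to pure xylene before you go home, and leave for 12–16 hours. Room temperature is a sensible default.
5. Give one hour in paraffin at 65°C, embed, and take 8–10 μm sections.

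Your tracer will still be detectable. Dewax and rehydrate with two minutes each of xylene, absolute ethanol and 70% ethanol, and rinse in Tris-buffered saline, pH 7.5. Apply 1:5,000 streptavidin–alkaline phosphatase overnight at room temperature. After washing, equilibrate in pH 9.5 phosphatase reaction buffer, then leave the slides in 10% BM purple overnight, in darkness at 4°C.

Practise on uninjected embryos from the same clutch, looking for an unbroken blastocoel roof and yolk that stays on the slide. If the middle falls out, resist cutting back the xylene. First ask whether dehydration, clearing or infiltration was incomplete.

This advice rests on one lab's practical experience, and the time is a working range with no proven optimum. To tune it, divide a batch, change only the clearing time, and score the fraction of intact sections from each embryo.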